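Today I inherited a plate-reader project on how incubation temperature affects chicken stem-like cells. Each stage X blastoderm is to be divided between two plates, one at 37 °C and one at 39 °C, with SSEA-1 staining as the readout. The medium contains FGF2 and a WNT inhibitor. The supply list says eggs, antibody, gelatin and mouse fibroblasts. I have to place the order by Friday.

I need embryos that can form colonies before a paired comparison tells me anything. That makes "mouse fibroblasts" the item to pin down. By habit I'd buy primary embryonic fibroblasts, but in this medium only about a tenth of embryos give stem-like colonies on them. I'd mostly be comparing two differentiated wells and might conclude that temperature is irrelevant. With STO, a large majority should be usable.

So I'm ordering STO. I'll stop its division with two hours in 10 µg/mL mitomycin C, wash it, and freeze one lot for both plates, thawing onto 0.1% gelatin the day before seeding. I also want both IWR-1 and XAV-939, which improve the odds on STO but can't compensate for primary feeders. FGF2 stays at 4 ng/mL.

I don't know how well this carries over to half embryos or our breed, so I'll split a few spares and look for flat colonies with large nuclei. I'll include feeder-only blanks and read the plates early, since several passages is all I can count on.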